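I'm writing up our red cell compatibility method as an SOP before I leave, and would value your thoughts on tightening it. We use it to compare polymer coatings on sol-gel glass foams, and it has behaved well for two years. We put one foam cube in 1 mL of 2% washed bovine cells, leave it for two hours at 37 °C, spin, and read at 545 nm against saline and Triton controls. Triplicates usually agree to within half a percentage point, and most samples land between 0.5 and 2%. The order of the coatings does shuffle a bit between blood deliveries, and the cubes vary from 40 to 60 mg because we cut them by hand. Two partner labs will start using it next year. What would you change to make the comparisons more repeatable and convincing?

I'd add a 24-hour reading. Sol-gel glasses keep exchanging ions with the medium, so coatings that look alike at two hours may differ widely by the next day. That isn't certain for your foams, so pilot it with separate sterile triplicates and controls for each time. Use fresher cells if the saline control lyses, and incubate foams with dilute lysate, since hemoglobin loss can mimic protection.

Your two-hour results are probably too close to rank, with replicate spread a third of the range. Report both times, comparing coatings on the later one, and claim differences only when they hold across at least three blood deliveries, analyzed with delivery as a block. The customary 2% threshold is for short tests, and closed tubes probably exaggerate late damage.

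Fix the dose too, since the cubes vary by half. Use a cutting jig and accept 50 ± 2.5 mg, or scale the suspension to 1 mL per 50 mg. If coatings add appreciable weight, match cubes before coating. Prewet them in saline so trapped air doesn't limit contact.

Next, define the 2% suspension by hemoglobin concentration, and specify anticoagulant, maximum blood age, washes, mixing and spin in g. Include uncoated foam and one reference coating in every run, plus a foam blank without cells to catch fines. Record supernatant pH, since these glasses can raise it. Set two-hour acceptance limits from your existing control data, and dilute the Triton control into the linear range.

Before you leave, have a colleague run the SOP unaided, then send both partner labs the same coded cubes, including a mildly hemolytic material. Reserve a reference batch too, so they can tell later whether the method has drifted.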